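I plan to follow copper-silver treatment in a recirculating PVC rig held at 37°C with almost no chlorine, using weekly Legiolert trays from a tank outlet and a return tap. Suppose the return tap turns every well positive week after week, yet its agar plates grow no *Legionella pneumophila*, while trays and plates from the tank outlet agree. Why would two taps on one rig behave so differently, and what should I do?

That combination points to interference. False positives can dominate one tap while another gives true positives, a pattern known from a single port on a loop like yours. Other bacteria probably react with the substrate. *Pseudoxanthomonas indica* can be cultured from such wells, but something else, such as *Pseudomonas aeruginosa*, could be making the color.

Keep the trays from both taps, and test five to ten randomly chosen positive wells from each by *L. pneumophila* qPCR. Include an aliquot spiked with the target. If it fails to amplify, dilute or purify the well contents and repeat. Do this at the outset and for every saturated, surprising or decisive tray, because agreement at the tank cannot validate the return.

The check exposes false positives, but it neither corrects the concentration nor proves the pathogen absent. Where wells consistently confirm, report the most probable number and move to spot checks. If the return wells fail while the spike amplifies, mark that tap's counts unreliable, keep confirming its trays, and judge treatment from plates and confirmed results.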